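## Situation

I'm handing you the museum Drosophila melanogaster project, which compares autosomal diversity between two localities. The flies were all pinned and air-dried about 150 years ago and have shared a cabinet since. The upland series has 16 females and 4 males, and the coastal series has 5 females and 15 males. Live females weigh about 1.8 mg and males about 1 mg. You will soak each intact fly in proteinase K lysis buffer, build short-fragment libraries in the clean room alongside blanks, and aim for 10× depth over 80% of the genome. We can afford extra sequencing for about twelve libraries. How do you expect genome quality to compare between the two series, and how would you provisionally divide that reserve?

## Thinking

The tempting expectation is that the upland series will do better because females supply more tissue. Its flies averaged about 1.64 mg alive, against 1.2 mg for the coastal flies. That is only a 1.4-fold advantage, though, and some of the extra mass is yolk. After 150 years, the fraction of DNA surviving at mappable length can vary far more than that.

So what could make survival differ? Age and cabinet are shared, which largely removes storage as an explanation. Males have half the X dosage, but that is irrelevant if you judge your coverage target on autosomes. Buffer might penetrate a larger fly less well, although both sexes are tiny and already pierced by a pin, so I doubt that matters much.

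What the flies did not necessarily share is their first few days after death. Nucleases and microbes destroy DNA quickly while tissue remains wet, and air-drying is what stopped them here. A female has less surface for her mass and a bulky, moist abdomen, so she should stay wet longer. Her size could therefore mean shorter fragments and more microbial DNA. Since old pinned insects generally yield fragments already near the lower limit for mapping, a little extra breakage could erase her starting advantage, even if her extract contains more total DNA.

I therefore lean toward the mostly male coastal series giving better genomes, with more upland flies missing the target, though findings on whether larger insects give weaker libraries vary from lab to lab. This is an inference from drying, and I hold it with only moderate confidence, especially as the collectors may have handled their flies differently. If it holds, missed heterozygotes could make the upland population look falsely less diverse.

Extra reads only help libraries with unsequenced molecules left, so release the money after the first run shows which can still reach the target, judging by projected unique autosomal coverage. For now, pencil in nine reserve places for upland and three for coastal, roughly following where the females are.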